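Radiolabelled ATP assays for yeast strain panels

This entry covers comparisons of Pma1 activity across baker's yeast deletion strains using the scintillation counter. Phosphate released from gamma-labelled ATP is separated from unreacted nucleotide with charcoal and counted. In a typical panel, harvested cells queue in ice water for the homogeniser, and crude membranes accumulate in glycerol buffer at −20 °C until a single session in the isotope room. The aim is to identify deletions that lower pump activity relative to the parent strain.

1. Stagger the cultures so that cells never queue in water. An hour of glucose starvation lowers Pma1 activity by roughly four fifths, so a strain's place in the queue can look like a phenotype.

2. Divide the panel into batches that can be prepared and assayed in one day. Expect frozen storage to cost about half the activity, even in 20% glycerol. Following starvation, it can leave no measurable pump activity. Set aside protein assay and gel portions before freezing anything.

3. Include fresh, unstarved parent membranes in every batch as a positive control. A gel cannot serve this purpose, because inactive pump still forms a band.

4. Estimate the yield as nmol phosphate = enzyme specific activity × mg protein × minutes. At a planning value of 100 nmol/min/mg, 5 µg gives 15 nmol in 30 minutes. Count a known amount of the ATP mixture and a membrane-free blank so that counts can be converted to nmol.

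5. Run replicate tubes without inhibitor, with 400 µM vanadate and with 40 µM oligomycin. The counter cannot tell which enzyme released the phosphate. In starved, thawed material, all the vanadate-sensitive counts may be oligomycin-sensitive background, even with azide, nitrate and molybdate present.

6. Remove that background using Pma1 = (uninhibited rate − vanadate rate) − (uninhibited rate − oligomycin rate). Do not apply this to strains with oligomycin-resistant transporter variants, whose activity would be credited to Pma1.

7. Pilot any stored sample before committing isotope to a full run. If the corrected value falls within replicate scatter, enter it as undetectable and remake the membranes. Extending the reaction builds background as well.

8. Validate any storage procedure with fresh and thawed portions of one preparation. The loss estimates have a narrow basis in crude membranes kept at −20 °C and assayed at pH 7.5. Purified membranes, −80 °C storage or assays near pH 6 may give considerably more activity.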